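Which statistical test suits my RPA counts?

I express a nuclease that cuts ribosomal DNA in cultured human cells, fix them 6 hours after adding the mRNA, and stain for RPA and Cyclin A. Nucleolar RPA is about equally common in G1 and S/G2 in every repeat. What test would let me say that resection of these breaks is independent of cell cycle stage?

Best answer: Matching counts can arise because G1 cells have had time to catch up. For the first 2 hours after transfection, substantial nucleolar RPA is largely restricted to S/G2. It starts appearing in G1 around hour 4, so by hour 6 the groups may look alike. Every repeat shares that bias, and no statistical test removes it.

You need earlier samples. Fix at 0, 1, 2, 4 and 6 hours, giving priority to 2 hours. Check with γH2AX that both groups are comparably cut early on, and define RPA positivity against a catalytically inactive nuclease. Then plot, for each group and time, the fraction of damaged cells that are RPA-positive. CtIP depletion should lower the signal if it reflects resection.

Curves that split and later meet mean that prompt resection depends on stage, while G1 resection follows prolonged exposure. Repeated cutting may make the breaks persistent, although that explanation is untested and G1 could simply be slow. For now, say only that both groups accumulate RPA by 6 hours.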